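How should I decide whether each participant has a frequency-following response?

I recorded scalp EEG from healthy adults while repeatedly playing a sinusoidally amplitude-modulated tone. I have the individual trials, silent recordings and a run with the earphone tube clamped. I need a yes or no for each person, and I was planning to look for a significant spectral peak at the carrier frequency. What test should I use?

Best answer: Test the sidebands as well as the carrier. A carrier fc modulated at fm contains fc − fm, fc and fc + fm, and phase locking to any of them is a frequency-following response. Some healthy listeners have a detectable response only at a sideband, so your plan would miss them.

1. List all three frequencies before looking at responses, and drop any that coincide with a mains harmonic. Call the number remaining K. The envelope response at fm gets a separate analysis.
2. Average each person's trials in the time domain. If polarity alternated, subtract the two polarity averages, because adding cancels the carrier and sidebands. If fc is a multiple of fm, you need both polarities to separate the targets from envelope harmonics.
3. Fourier transform an unpadded window containing whole cycles of every target.
4. Divide each target's power by the mean power of M neighboring bins, leaving out other response frequencies and mains harmonics. With locally flat noise and no response, this ratio follows F(2, 2M).
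5. Score the response as present if any target passes at 0.05/K. For 20 noise bins, the ratio must exceed 4.05 with two targets or 4.54 with three. Use one rule for everybody.
6. Estimate false positives by applying the whole rule to equally many silent epochs. Check every target in the clamped run too, since stimulus leakage also contains sidebands.

Report which frequencies passed. A response at a sideband alone counts and is compatible with normal variation. If none passes, review noise and trial count, then write "not detected," which does not establish impairment.

Expect most responders to pass at the carrier. Evidence on how many more the sidebands reveal is thin, so tally those cases in your data and compare them with what the rule finds in silence.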